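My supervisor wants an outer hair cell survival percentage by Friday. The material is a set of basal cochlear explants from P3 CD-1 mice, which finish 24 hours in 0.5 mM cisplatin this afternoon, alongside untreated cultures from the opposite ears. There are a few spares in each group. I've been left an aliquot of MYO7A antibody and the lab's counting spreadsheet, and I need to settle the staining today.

That's 500 μM for a whole day, enough to make intact hair cells nearly vanish from the MYO7A channel, presumably because they stop making protein. If I require that label, I'll be calling surviving cells dead. So I need phalloidin and a DNA stain too. My criterion will be a cuticular plate or bundle atop a healthy-looking nucleus, with MYO7A optional. I'll divide treated by untreated cells per 100 μm and multiply by 100. The spares get fresh medium until tomorrow afternoon, when I expect nearly normal labeling and the same cell density.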